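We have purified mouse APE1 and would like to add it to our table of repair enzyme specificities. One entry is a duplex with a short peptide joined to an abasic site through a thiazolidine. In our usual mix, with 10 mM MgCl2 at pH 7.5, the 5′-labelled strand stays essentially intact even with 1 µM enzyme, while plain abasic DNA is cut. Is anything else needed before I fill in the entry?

Entering "resistant" now could mistake a buffer effect for a property of the lesion. Human APE1 barely cuts this kind of adduct in your mix, even at micromolar levels, yet cuts it slowly in 0.1 mM MgCl2 at pH 6.8, saturating near 20 nM. Lowering magnesium matters most. Mouse enzyme may differ, so titrate it in both buffers for 40 minutes, extending the time once more enzyme stops helping. Compare adduct loss with an enzyme-free control, and use a 3′ label to confirm that the downstream fragment retains the peptide. Record the buffer with your verdict.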